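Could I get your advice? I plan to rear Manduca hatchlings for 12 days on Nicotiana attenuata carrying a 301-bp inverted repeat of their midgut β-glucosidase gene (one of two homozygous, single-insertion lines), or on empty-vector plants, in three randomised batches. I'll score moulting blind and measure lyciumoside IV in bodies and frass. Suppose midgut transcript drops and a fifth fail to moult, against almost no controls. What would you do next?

Failed moulting reports general physiological distress, so an altered diet could produce it without any contribution from silencing. The insertion might disrupt a plant gene, or the hairpin might affect leaf chemistry. That change would have to be severe enough to arrest a fifth of larvae already adapted to this host. With a single insertion and an insect-derived sequence, this is unlikely, and an insertion effect would not recur in the second line.

Whole-body lyciumoside IV also includes the gut contents, and stalled larvae eat and defecate differently. This could appreciably shift the chemical measurements, though it would not explain the moulting failure. Stage-matched larvae sampled before symptoms, with guts emptied, give the clearer comparison.

The likeliest reading is that silencing the glucosidase impairs moulting, plausibly through reduced detoxification of lyciumoside IV. The next step is to confirm the phenotype on the second line, measuring leaf glycosides alongside, and then test dependence on the substrate. Silenced and control larvae should be reared on plants depleted of these diterpene glycosides, with and without lyciumoside IV restored at leaf concentrations. Failure that disappears on depletion and returns on supplementation only in silenced larvae would establish the link, whereas persistent failure would suggest another substrate or function.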